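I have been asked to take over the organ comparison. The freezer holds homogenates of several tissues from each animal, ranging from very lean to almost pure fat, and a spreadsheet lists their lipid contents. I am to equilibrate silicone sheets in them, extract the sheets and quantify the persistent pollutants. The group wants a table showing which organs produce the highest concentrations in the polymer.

Most people would first divide the extracted amount by the sheet mass, perhaps allowing for absorbed fat with one common factor or with the spreadsheet's percentages. I do need an allowance, since fat entering the silicone takes pollutants with it. But a common factor hides uptake differences of twofold or more, and the percentages can point the wrong way. I should anticipate a gain near 0.6% from kidney and only about 0.3% from the more lipid-rich brain. Each sheet will have to supply its own figure.

First, I will solvent-clean and dry sheets 125–350 µm thick and take each starting mass, m, on the microbalance. I need enough homogenate that they remove less than 5% of the pollutants.

Next comes exposure at 4 °C. Oily blubber can sit unmixed for two to three days. Lean tissues need seven to nine days, with the sheets moved eight to ten times a day, so I must arrange weekend cover.

Then comes the measurement I cannot recover after extraction. I will wipe each sheet, rinse it briefly with water, dry it and reweigh it. Its gain divided by m is f.

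After extraction, I will convert the blank-corrected amount A to C = A / [m(1 + Kf)]. K is the lipid/silicone partition coefficient, for which I will use 23 only when I lack a compound-specific value. K × C puts the result on a lipid basis.

How much is at stake? Ignoring the gains would shift kidney against brain by only about 7%, but a sheet gaining 1.2% would read almost 30% high.

Finally, blanks and replicates will show whether the tiny brain gains exceed weighing noise, and agreement between thicknesses after correction will confirm equilibrium. The expected organ pattern is not firmly established, so if an animal reproducibly reverses it, I will trust my weights. My table will show raw and corrected values within each animal.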